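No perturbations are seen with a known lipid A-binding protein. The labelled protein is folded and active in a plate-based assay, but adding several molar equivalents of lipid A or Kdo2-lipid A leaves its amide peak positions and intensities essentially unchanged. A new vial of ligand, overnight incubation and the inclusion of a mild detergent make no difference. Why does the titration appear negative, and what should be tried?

Most likely the lipid is aggregated, leaving too little accessible to bind. Mild detergent may not disperse it, so you see only free protein.

- Try smooth LPS without detergent. It still aggregates, but its O-antigen improves dispersal. Titrate from 0.1 to about 0.8 mg/mL, looking for small shifts without saturation. Success depends on the protein, so check intensities before each addition: micelle binding can erase a whole domain's signals.
- Alternatively, disperse a Kdo2-lipid A film in DPC or DHPC above the CMC, warm and sonicate, then titrate against a detergent-matched reference. Keep roughly one lipid per micelle or fewer, and omit magnesium and calcium.
- Transfer may need help. If the plate assay contains serum, LBP or CD14, try catalytic LBP and soluble CD14.
- The site may already contain E. coli endotoxin. Test the preparation, and repurify or refold if loaded.

To distinguish these, try your NMR lipid stock as a competitor in the plate assay, using NMR buffer. Failure to compete implicates delivery or buffer. If micelles fail, try nanodiscs.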